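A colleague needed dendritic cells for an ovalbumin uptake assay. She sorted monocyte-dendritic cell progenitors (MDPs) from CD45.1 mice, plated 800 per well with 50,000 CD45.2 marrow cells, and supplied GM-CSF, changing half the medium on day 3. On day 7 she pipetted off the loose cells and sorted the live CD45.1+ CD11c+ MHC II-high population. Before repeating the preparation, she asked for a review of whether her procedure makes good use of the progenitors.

Her procedure is sound, and she should repeat it on the same schedule.

The main thing to check in a culture of sorted progenitors is whether the harvest day fits the cells that were seeded. A one-week harvest loses much of the potential yield when the input is granulocyte-monocyte progenitors, because their dendritic cells peak after the second week in GM-CSF. Those cultures need about three weeks. She seeded MDPs, whose dendritic cells peak by about day 7, so that delay does not arise. Slower progenitors in the filler are irrelevant to her yield because the CD45.1 gate excludes their progeny. Keeping the plates for another fortnight would carry her past the peak she wants.

For the next batch, she should again feed on day 3 or 4, collect by gentle pipetting around day 7, and leave the adherent macrophages behind. She can record yield as live cells × donor fraction × dendritic cell fraction among donor cells, then take the sorted cells straight into the uptake assay.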